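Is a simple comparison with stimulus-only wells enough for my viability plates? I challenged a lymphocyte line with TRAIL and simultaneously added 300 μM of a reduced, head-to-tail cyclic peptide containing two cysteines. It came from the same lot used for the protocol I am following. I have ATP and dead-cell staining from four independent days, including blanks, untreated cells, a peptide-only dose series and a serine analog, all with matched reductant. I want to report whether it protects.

Viability results belong to the whole molecule tested, including its ends. A linear peptide with terminal cysteines can protect when acetylated and amidated yet harm cells when left uncapped. Evidence for that harm is limited, but it matters when someone orders from a bare published sequence. Your head-to-tail ring has no free ends, and you have the protocol's own lot, so that mismatch is absent. Your ordinary comparison is right.

For each day, convert ATP readings to percent viability using 100 × (treated − blank)/(untreated − blank). Confirm from your existing dose series that 300 μM alone leaves around 90% or more, as you would for any compound. Subtract the TRAIL-only value from the value for TRAIL plus peptide, then report the mean of the four differences with its confidence interval.

Compare dead-cell fractions in the same paired way. Improvement in both readouts supports protection, while less staining without preserved ATP may mean delayed death. If the serine analog fails to share a benefit, that supports a role for the thiols.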